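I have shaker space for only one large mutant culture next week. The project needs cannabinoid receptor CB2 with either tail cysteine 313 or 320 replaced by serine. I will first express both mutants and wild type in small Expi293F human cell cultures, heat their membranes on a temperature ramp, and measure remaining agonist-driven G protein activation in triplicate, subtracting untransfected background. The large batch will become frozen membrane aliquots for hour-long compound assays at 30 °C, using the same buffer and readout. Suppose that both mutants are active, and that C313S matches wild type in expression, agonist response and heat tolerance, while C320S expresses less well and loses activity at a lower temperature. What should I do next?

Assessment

C313S looks like the natural choice, provided its match to wild type means what we need it to mean. G protein activation depends on both the receptor and its signalling partners, and heating membranes exposes any resident G protein too. If that protein failed first, C313S and wild type could show the same heat tolerance despite differing in intrinsic stability. This would matter if we wanted a melting temperature for purified receptor. Here we want working membranes in the same buffer with the same readout, so survival of the whole response is the relevant property.

Could C320S look fragile merely because there is less of it? A smaller signal reaches background sooner, and spare receptors in the better-expressing preparations could conceal early losses. That might exaggerate the stability gap, but it gives us no reason to prefer C320S. Either substitution satisfies the project, and lower expression is itself a disadvantage when we have only one culture. Nor is host activity likely to explain the C313S response, because we measure agonist-driven activation and subtract untransfected background.

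A temperature ramp also differs from an hour at 30 °C after thawing, since inactivation depends on time as well as temperature. Still, 30 °C is mild for a receptor in its membrane, and frozen CB2 membranes are routinely used for incubations of that length. With C313S tracking wild type in expression, response and heat tolerance, we have no sign of a weakness peculiar to this mutant. Expression could shift somewhat in a larger flask, but the host stays the same, and there is no evident reason for scale to reverse the ranking.

Next week's shaker space should go to C313S. We can be confident that it is the better-supported choice, because the small cultures test essentially the material and function that the compound assays will use. We should grow the large batch, prepare the membranes and freeze the aliquots as planned.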